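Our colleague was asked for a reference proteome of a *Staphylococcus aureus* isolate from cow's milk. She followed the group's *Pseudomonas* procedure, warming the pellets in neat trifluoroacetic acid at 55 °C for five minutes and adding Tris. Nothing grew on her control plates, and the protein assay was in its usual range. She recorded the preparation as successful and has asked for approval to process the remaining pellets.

Approval should wait for peptide data. Her checks show that the cells are dead and that protein is present, and both can be true of an extract that identifies poorly. With *S. aureus*, this treatment can cost around two-thirds of the peptides obtainable by bead-beating, however well it serves *Pseudomonas*. Incomplete wall disruption is only a suspected cause, and the figure is uncertain for her isolate.

She should divide a fresh culture into six portions of about 2 OD units and treat three as before. The others should each receive 500 µL of 2% SDS, 10 minutes at 95 °C, and three 45-second rounds with 0.1 mm silica beads at 6.5 m/s, separated by 90 seconds. Their cleared supernatants need SP3 cleanup before digestion. All six should be run identically at the same peptide load, with match-between-runs disabled.

Unless acid gives a similar number of fully cleaved peptides, the reference proteome should come from bead-beating. Simply heating the acid further is risky, since more than 2 minutes at 85 °C hydrolyses protein substantially.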